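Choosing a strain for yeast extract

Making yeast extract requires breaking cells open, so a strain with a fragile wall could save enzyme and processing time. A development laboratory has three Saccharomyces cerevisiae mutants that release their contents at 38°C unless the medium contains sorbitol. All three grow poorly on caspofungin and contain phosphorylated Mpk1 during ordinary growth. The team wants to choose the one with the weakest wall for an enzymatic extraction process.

Ranking these strains by heat lysis could select the hardest one to digest. A cell that retains glycerol develops excess turgor and fortifies its wall in response. It still bursts when heated, benefits from sorbitol, activates Mpk1 and suffers when caspofungin blocks the reinforcement.

Measure digestion directly. Suspend washed log-phase cells of each mutant and the parent in water at an A600 near 0.7, add Zymolyase 20T to 150 µg/ml, and plot A600(t)/A600(0). Run enzyme-free tubes too, because water alone can burst cells. A faster decline than the parent's supports a defective wall, and a slower one suggests fortification.

Next, assay intracellular glycerol per unit of culture density in unstressed cells, using the export mutant fps1Δ as a positive control. Finally, block glycerol synthesis by deleting both GPD1 and GPD2, and retest all three phenotypes.

Choose a strain with rapid digestion, normal glycerol and no suppression. The opposite pattern indicates excess pressure. Call the wall weak only when the tests agree, since digestibility is not mechanical strength.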